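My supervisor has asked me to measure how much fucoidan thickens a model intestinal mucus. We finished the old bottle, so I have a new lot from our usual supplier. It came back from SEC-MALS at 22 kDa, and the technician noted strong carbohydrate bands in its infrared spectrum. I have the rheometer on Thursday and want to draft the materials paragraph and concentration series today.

I can't call this lot fucoidan yet. Powder containing none can give a convincing size and those same bands, and a flat viscosity curve might then just mean I had dissolved mannitol.

I'll inspect 1210–1260 cm⁻¹ for sulfate, then send the powder as received for sulfur measurement and sugar chromatography after hydrolysis. I need clear sulfate and fucose as a major component by weight. If either is missing, I'll replace it, since purification won't help. Today's draft will say "sold as fucoidan, identity unverified," with the lot number and concentrations in mg/mL.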